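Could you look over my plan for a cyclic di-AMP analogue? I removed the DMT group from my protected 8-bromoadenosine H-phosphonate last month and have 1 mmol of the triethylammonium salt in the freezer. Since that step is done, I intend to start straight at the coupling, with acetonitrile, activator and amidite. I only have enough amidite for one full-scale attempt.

Repeat the acid and pyridine steps first. Your salt may hardly dissolve in acetonitrile, and extra or different activator won't rescue that.

Stir it for 10 minutes with 12 mL dichloromethane, 10 mmol water and 12 mL of 6% dichloroacetic acid in dichloromethane. Follow with 18 mmol pyridine, concentrate, and strip three times from anhydrous acetonitrile. Leave the residue unpurified, because its pyridinium salt is probably your activator.

Precedent is thin, so hold back the amidite until everything dissolves in 2.5 mL dry acetonitrile. Then add 1.3 mmol in 7.5 mL acetonitrile, without activator, and stir for 10 minutes.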